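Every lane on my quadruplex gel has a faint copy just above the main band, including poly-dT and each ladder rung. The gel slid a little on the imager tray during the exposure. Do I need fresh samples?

No, your samples are almost certainly fine. The gel moved during the exposure, so the camera recorded it in two positions. A second folded species wouldn't appear in the poly-dT and at every ladder rung too.

If you still have the gel, just image it again. Blot excess liquid from the tray, lay the gel flat without bubbles, close the drawer gently and let it settle for a minute before exposing. Do it soon, because short oligos diffuse, and restain for ten minutes if the signal has faded. The copies should disappear.

If the gel has gone, you can still read the main bands from this image, and rerun the same samples if you need a clean figure.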